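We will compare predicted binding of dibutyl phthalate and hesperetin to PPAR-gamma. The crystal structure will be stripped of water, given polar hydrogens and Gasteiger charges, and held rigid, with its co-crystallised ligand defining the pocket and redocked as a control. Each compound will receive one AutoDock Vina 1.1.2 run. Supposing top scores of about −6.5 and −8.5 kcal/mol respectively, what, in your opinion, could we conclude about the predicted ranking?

Let's follow each molecule through the run. It starts in a random position, twists and shifts inside a dry, motionless pocket, and is repeatedly relaxed into nearby minima. Dibutyl phthalate has two floppy chains and about ten rotatable bonds to explore, while hesperetin is much stiffer. Could the phthalate simply miss its best pose through an unlucky seed?

One Vina run already contains several independent searches, eight at the default setting. For ligands this small in a defined pocket, we would expect top scores to vary by roughly a few tenths of a kcal/mol, even when the poses differ. Reversing the order would require a missed pose about 2 kcal/mol better, which is unlikely. A few extra seeds would be cheap, but we would expect the same ranking.

Now let's ask what the molecule would experience in a real receptor. It would meet water and moving side chains, and it would give up some freedom on binding. Vina treats these only crudely, and its flexibility penalty probably accounts for much of the phthalate's poorer score. Successful redocking supports the pose search but does not calibrate affinity, where errors of roughly 2 kcal/mol are ordinary. In the body, much of the phthalate would also become its monoester and much of the hesperetin would be conjugated before reaching the receptor. These points limit how far we extend the result, but they leave the calculated comparison of the parent compounds intact.

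Provided the redocking reproduces the crystal pose, within about 2 Å, we can conclude that Vina ranks hesperetin above dibutyl phthalate in this PPAR-gamma structure, by about 2 kcal/mol, and that the order is unlikely to depend on the seed. We should report it as a docking prediction. A measured affinity ratio, agonism or displacement of the phthalate would each need an experiment.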